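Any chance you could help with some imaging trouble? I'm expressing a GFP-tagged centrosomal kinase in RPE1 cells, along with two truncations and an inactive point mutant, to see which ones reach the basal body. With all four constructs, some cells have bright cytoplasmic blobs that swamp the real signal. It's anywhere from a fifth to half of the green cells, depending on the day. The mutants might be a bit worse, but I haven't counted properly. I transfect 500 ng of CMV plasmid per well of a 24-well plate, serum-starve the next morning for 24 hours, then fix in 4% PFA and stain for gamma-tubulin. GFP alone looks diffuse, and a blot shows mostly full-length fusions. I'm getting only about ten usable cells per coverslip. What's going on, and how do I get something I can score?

The blobs are most likely overexpression aggregates or condensates, which centrosomal proteins readily form under CMV.

1. Try 25, 50 and 100 ng of plasmid, made up to 500 ng with empty vector. Start starvation about six hours after transfection to shorten expression.

2. Stain with anti-GFP to recover dim cells, and add ARL13B to identify the basal body, since blobs can recruit gamma-tubulin. If diffuse background remains, pre-extract for 30 seconds with 0.1% Triton in PHEM buffer before fixing.

3. Score blind within the same GFP intensity range for every construct, counting blobs too, to see whether the mutants really are worse.

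If usable cells remain scarce, make doxycycline-inducible lentiviral pools and titrate induction. Check your selection marker first, because hTERT-RPE1 cells are hygromycin resistant and often tolerate puromycin.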